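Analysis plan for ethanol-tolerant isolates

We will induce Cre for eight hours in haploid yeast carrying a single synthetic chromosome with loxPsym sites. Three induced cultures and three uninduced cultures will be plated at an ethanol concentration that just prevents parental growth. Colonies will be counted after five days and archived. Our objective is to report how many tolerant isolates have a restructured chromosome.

Even if uninduced plates stay empty, colonies will remain candidates, because induction also favors cells that avoid recombining. Counting them all could inflate the answer severalfold, although the size is poorly established.

The parent will therefore carry a cassette that Cre inverts to confer leucine prototrophy, and ethanol plates will omit leucine. Since this certifies only Cre activity, randomly chosen isolates will undergo PCR spanning loxPsym sites (fraction positive, p), with some negatives sequenced (fraction rearranged, q). We will multiply the colony total by p + (1 − p)q and state counts and uncertainty.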